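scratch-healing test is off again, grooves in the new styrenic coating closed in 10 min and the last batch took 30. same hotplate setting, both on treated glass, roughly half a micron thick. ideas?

My first bet is that the new coating is further above its glass transition, either because its Tg is lower or because the sample is hotter. Near Tg, about 3 to 5 °C can change a styrenic's viscosity threefold. Residual solvent easily does that, as can plasticiser or a hotplate's variation with position and contact.

The quickest check is to put old and new pieces side by side in the middle of the plate, under a lid, with a thermocouple on a spare slide. Scratch both with the same tool and load. If they now agree, the problem was the heating or scratching. If they don't, dry both under vacuum about 20 to 30 °C above Tg for a few hours, check they haven't dewetted, then scratch again. If the gap closes, it was solvent or film history, and that bake should become routine.

Geometry is the next suspect. For grooves wider than the film is thick, healing time scales roughly as width to the fourth power over thickness cubed, so a groove 25% narrower or a film 45% thicker explains your whole difference. Measure both by profilometer or AFM, because "roughly half a micron" could hide that. Keep the grooves shallow too, as those reaching the glass can pin or open up.

If the difference survives, compare the resins by DSC and GPC. For entangled chains, a molecular weight about 30% lower gives threefold faster flow, so the new coating may really heal faster. If the resins match, look at the glass treatment, since a more slippery surface can speed closure. On a smooth fluoropolymer, slip can make long-chain polystyrene of your thickness level about three times faster than on a non-slip surface, though your treatment may behave differently. Compare water contact angles on the treated slides, then run both coatings on plain cleaned glass.

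For future runs, include a piece from one reference batch and record the time for groove depth to halve, using three scratches per sample. That is much more repeatable than judging closure by eye.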